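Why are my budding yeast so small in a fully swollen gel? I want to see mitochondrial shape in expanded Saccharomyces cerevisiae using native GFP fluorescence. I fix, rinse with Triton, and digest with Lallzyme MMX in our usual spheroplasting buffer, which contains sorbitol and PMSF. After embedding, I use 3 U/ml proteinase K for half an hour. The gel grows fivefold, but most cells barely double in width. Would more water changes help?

Small cells in a large gel arise when the polymer swells freely but material in the cells still holds together. More water will not release it. At minimal proteinase K doses, a weak protease in Lallzyme appears to share the job of cutting that material, and your buffer contains a protease inhibitor.

Repeat the wall digestion without PMSF. To preserve GFP, skip the Triton rinse, which may expose the tag to Lallzyme, and include 0.05% fresh glutathione during polymerization to scavenge radicals.

Also measure your proteinase K activity by tyrosine release from casein. Divide 3 U/ml by the active fraction to find the nominal dose, then digest for 30 minutes at 37°C.

This advice comes from limited observations in fission yeast, so keep a PMSF sample alongside to see whether it transfers. Cell width and nuclear diameter should both rise about fivefold. Constrictions other than normal bud necks suggest leftover wall. If cells remain small, titrate proteinase K upward and stop at the lowest dose that expands them uniformly.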